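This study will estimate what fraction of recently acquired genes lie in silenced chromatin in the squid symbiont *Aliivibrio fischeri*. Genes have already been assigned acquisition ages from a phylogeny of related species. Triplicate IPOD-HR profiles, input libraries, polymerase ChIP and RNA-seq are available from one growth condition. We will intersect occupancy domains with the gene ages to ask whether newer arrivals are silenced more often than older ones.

The estimate depends chiefly on counting depleted domains alongside enriched ones. In the related *Vibrio cholerae*, AT-rich foreign DNA overlapping H-NS often gives sustained negative scores, whereas positive domains are GC-richer and favor metabolic genes. Counting enrichment alone could wrongly suggest that new genes escape silencing.

Robust z-scores will be smoothed at 256 bp and 512 bp, with the finer track's 90th percentile as the threshold. Stretches of at least 1,024 bp whose median on the coarser track passes it will be extended until the median fails or the signal crosses zero. The whole calculation, including the threshold, will be repeated on sign-reversed scores.

Negative calls will count only if they are present in the IPOD-versus-input track before polymerase subtraction, which can make active genes look depleted. All calls must be reproducible and weakly transcribed. Poorly mapped genes will be left out of the denominator.

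Fractions will be reported by age and sign, without filtering on AT content. Attribution to H-NS will remain provisional until binding or deletion data from this species support it.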